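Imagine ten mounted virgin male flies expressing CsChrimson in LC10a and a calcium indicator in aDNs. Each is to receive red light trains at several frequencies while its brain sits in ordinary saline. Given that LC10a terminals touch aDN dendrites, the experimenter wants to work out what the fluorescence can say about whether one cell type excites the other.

Calcium reports the net effect of excitation and inhibition. Here inhibition keeps that effect below detection across stimulation patterns, so a functioning pathway reads as zero. It follows that inhibition must be removed: apply 50 µM CGP54626 and 150-300 µM picrotoxin for 15 minutes, then stimulate and image the dendrites under both. Removal also permits spontaneous events, so count only light-locked rises absent from vehicle and drug-treated no-retinal controls. The resulting signal reflects a single synaptic step if, as is likely, it crosses the anatomical contact. Judge the pathway from the treated dendrites.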